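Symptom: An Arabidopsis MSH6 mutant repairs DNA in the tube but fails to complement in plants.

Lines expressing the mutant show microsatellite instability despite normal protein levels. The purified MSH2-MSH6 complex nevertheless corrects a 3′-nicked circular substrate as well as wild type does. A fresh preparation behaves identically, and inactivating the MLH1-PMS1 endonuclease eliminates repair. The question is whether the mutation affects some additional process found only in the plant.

Possible cause: The reaction may contain too little salt to reveal weak endonuclease activation. A defect that is plain at 140 mM KCl can vanish at 100 mM while repair remains endonuclease-dependent. Lower salt may stabilize weakened contacts, but that explanation is unproven. Repeating the assay in the same buffer cannot resolve this.

Remedy: Follow these steps, giving priority to steps 1, 4 and 5.

1. Work out the salt at every stage as Σ(concentration × volume added)/reaction volume. Protein stocks can add tens of millimolar, so include them and equalize the tubes.

2. Confirm that leaving out MLH1-PMS1 removes most repair. Titrate Exo1 from about 0.2 nM with 5 nM DNA, since an excess can bypass the endonuclease.

3. Incubate substrate, MSH2-MSH6, MLH1-PMS1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, then supply the remaining proteins. Never preincubate with ATP in the absence of divalent metal.

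4. Assay mutant and wild type together at 100 and 140 mM total KCl. Should wild type decline, choose the highest intermediate level at which it retains its activity.

5. Test incision for thirty minutes at identical salt levels, omitting Exo1, RPA and polymerase. Probe the nicked strand after denaturing electrophoresis. This can reveal partial defects that a two-hour repair reaction understates.

6. Compute (mutant − background)/(wild type − background) from three or more experiments, and list each value with its KCl concentration.

Interpretation: A lower ratio at higher salt identifies a salt-sensitive defect. Check that the mutant loses repair when salt goes up and regains incision when it comes down. The conditions are borrowed from yeast, where evidence for this masking is sparse, so calibrate them against the wild-type plant proteins. An unchanged ratio does not overrule the plants, because functions such as sliding clamp formation can be lost without abolishing nicking, even at higher salt.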